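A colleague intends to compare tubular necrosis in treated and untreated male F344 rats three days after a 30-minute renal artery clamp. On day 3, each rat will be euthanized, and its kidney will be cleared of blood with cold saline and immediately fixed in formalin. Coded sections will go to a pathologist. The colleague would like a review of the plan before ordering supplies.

The saline enters the kidney at euthanasia, immediately before the fixative. Blood flow never returns, and there is no time for new necrosis to develop. The sections will therefore reflect the clamp injury and the three days that followed it.

Cold saline is a concern when it is used during the ischemic period and the rat then recovers. In that setting, it leaves worse, more persistent injury than a clamp alone, perhaps partly because vessels must be cut and repaired. Such studies should default to histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C and, as results differ between labs, check it locally against the same surgery without a flush.

A terminal rinse gives that injury no opportunity to arise, so changing the fluid or adding a surgical control would not improve this comparison. The colleague should use the same gentle pressure and volume in both groups, fix promptly and keep the pathologist blinded. The plan is approved with cold saline as written.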